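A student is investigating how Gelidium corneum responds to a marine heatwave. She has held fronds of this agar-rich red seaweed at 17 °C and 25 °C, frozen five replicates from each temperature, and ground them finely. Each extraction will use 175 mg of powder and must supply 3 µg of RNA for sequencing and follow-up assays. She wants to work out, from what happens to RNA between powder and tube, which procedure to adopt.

A hasty choice of CTAB/LiCl, prompted by the agar, would probably forfeit at least three quarters of the recoverable RNA. Write yield as starting RNA multiplied by the fractions surviving RNases, interfering compounds and handling. CTAB improves the second fraction at the others' expense. That pays in phenolic-rich browns, but Gelidium has little interference to remove, so speed should win, generally for integrity too. Therefore vortex frozen powder in guanidine buffer, centrifuge, mix the supernatant with equal ethanol, and bind, wash and elute on silica. This explanation is likely but unproven, so verify yield and integrity in triplicate.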